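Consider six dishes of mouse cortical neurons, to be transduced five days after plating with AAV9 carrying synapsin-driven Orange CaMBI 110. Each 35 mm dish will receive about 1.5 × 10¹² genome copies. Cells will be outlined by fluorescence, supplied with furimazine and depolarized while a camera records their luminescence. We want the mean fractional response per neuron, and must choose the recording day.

Recording late and averaging every fluorescent neuron would underestimate that response. Overexpression drives this sensor into puncta, producing cells that remain fluorescent but are barely luminescent and unresponsive.

Define a cell's response as L(t)/B(t) − 1, where L is background-subtracted light and B is the decaying baseline fitted to unstimulated frames. Let diffuse cells respond by r and punctate cells by approximately zero. If a fraction f is punctate, then

mean response ≈ (1 − f)r + f × 0 = (1 − f)r.

Thus, if half are punctate, the answer halves. Longer exposures cannot remove this factor.

To recover r, exclude punctate cells by appearance before seeing responses, and report f. Of N cells, only N(1 − f) then remain, so recording must precede the rise in f. At this dose, aim for day 4, because f can be large by day 5, and stagger transductions for backups.

That timing has only qualitative support. Measure f daily from day 3, and record once fluorescence is diffuse and a sister dish's luminescence rises measurably with potassium.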